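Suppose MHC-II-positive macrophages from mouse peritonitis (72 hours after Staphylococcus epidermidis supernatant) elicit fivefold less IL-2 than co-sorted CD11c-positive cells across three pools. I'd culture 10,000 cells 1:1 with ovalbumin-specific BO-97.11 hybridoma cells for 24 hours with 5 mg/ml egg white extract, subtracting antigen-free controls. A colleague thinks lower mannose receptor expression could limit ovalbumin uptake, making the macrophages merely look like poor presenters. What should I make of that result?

The detail that matters here is the antigen dose. Ovalbumin makes up a little over half of egg white protein, so if your 5 mg/ml refers to protein, the wells contain roughly 2.5 mg/ml ovalbumin, or about 60 μM. Your colleague is right that it is a mannose receptor ligand, but the receptor gives its greatest advantage when antigen is scarce, at micrograms to tens of micrograms per millilitre. You are roughly a hundredfold above that range.

At your concentration, receptor capture should be saturated, while fluid-phase uptake keeps rising with the amount in the medium. As a rough estimate, a cell drinking just 0.1 picolitre an hour would take in a few million ovalbumin molecules in that time without using any receptor. Inflammatory macrophages are vigorously pinocytic, and yours have 24 hours. Protein taken up this way reaches the lysosomal compartments that supply class II, and a hybridoma typically needs only something like hundreds of peptide complexes on a presenting cell to respond.

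For receptor expression to explain a fivefold gap, the macrophages would have to depend on that receptor for most of their usable antigen. That is plausible at a low dose, but very unlikely at this one, even if they do express less of it. I wouldn't change the antigen or add a receptor-blocking experiment on that account.

I would take the result as a real difference between the populations. They were sorted together, plated in equal numbers and corrected for antigen-free background, and the gap held across three pools. Report that, cell for cell, MHC-II-positive macrophages from 72-hour peritonitis are substantially less effective than the CD11c-positive cells at presenting ovalbumin to this class II-restricted hybridoma, eliciting about one fifth as much IL-2 under these conditions.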